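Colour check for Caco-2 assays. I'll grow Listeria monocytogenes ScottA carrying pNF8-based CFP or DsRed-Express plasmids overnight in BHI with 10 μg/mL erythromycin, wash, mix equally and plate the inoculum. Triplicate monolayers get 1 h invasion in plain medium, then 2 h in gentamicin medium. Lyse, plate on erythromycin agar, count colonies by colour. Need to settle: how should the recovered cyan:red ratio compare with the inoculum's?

I'm comparing two versions of the same strain, with the same plasmid backbone, sharing the same wells. Monolayer variation, washing, gentamicin exposure and lysis therefore act on both, and plating the inoculum corrects for unequal mixing. What I need to find is something that affects one colour more than the other between the two platings.

Plasmid loss is a candidate, because selection is absent during the assay and plasmid-free bacteria would vanish on erythromycin agar. But three hours allows only roughly two to four divisions. To shift the ratio by even 20%, one plasmid would need to be lost about 5 to 10% more often per generation than the other. That is implausible for matched backbones coming straight from selection, and any shared loss cancels.

I also wonder whether one fluorescent protein is a greater burden, since that would not cancel. A difference in overnight yield is already captured by the inoculum count, however, and even a 5% growth disadvantage over three doublings changes the ratio by only about 10%. A larger shift would need a specific effect on invasion, which I have little reason to expect from either cytoplasmic protein.

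Finally, red colonies might develop their colour more slowly and be undercounted. Here I am scoring colonies regrown on agar in both cases, so their fluorescence inside the Caco-2 cells is irrelevant. With the same agar, incubation time and illumination for both platings, and colonies left until both colours are clear, this should cancel too.

I expect the recovered cyan:red ratio to match the inoculum's within counting error, at about 1:1 if the mix was equal. Total recovery will be a small fraction of the input, but the output ratio divided by the input ratio should be close to 1, supporting the use of these labels as a neutral pair in this assay.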